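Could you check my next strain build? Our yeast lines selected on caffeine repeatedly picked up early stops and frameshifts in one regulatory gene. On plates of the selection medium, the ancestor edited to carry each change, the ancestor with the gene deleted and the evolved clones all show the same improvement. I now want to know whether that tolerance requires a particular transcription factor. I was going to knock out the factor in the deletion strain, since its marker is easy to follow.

Early stops and frameshifts do not always behave like a deletion, which can even have the opposite effect under selection. That matters when equivalence is assumed from sequence, reporters or related stresses. Your exact edits already match the deletion and evolved clones on the selecting medium, so use the deletion.

Build the double knockout, then spot tenfold dilutions beside the ancestor and both single knockouts, with and without caffeine. If deleting the regulator no longer helps when the factor is missing, and unstressed growth is comparable, that supports a requirement for the factor.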